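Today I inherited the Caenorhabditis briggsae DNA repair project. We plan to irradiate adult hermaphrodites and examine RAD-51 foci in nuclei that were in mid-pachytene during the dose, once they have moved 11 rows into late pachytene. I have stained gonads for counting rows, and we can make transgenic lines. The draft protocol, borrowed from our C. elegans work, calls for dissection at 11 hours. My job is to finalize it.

I should measure speed along those particular rows before choosing a time. C. elegans nuclei slow from about 1.2 rows per hour to 0.8 in mid-pachytene and 0.57 in late pachytene. Similar slowing would make our wait about 16 hours, but I cannot assume those rates transfer between species.

I will photoconvert three-row bands of Dendra2-tagged H2B in at least five gonads per region, irradiate, and reimage about 10 hours later, with biological replicates. Each band center's displacement divided by time gives its rate. Our wait is then Σ(rows ÷ local rate).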